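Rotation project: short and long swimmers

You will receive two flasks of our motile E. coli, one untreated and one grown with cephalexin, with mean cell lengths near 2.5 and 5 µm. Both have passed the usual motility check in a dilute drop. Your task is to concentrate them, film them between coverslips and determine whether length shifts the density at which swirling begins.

1. Look for clumps in both samples at maximum density and filming time. Elongation with cephalexin can make Antigen 43-dependent aggregation much stronger, which dilute drops miss.
2. If that adhesin causes clumping, switch both samples to Δflu to remove it. Otherwise, length and adhesion change together.
3. Check untreated Δflu against its parent for similar swirling and chemotaxis, to exclude side effects of the deletion.
4. Verify that elongated Δflu swims normally and stays dispersed, since other adhesins exist.
5. Only now compare onset, matching volume fractions because long cells occupy more space.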